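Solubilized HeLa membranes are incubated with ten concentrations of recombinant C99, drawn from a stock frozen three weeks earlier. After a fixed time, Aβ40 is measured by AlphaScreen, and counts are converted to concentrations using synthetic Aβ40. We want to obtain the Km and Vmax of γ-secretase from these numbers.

Light arises when donor and acceptor beads are held together. Calibration assumes that single Aβ molecules make these links, but an aggregate could also link beads through different molecules. We can therefore write the reading as M = P + B, where P is true product and B is the contribution from such bridging.

The relative error is B/P. With abundant product it can be negligible, while scarce product leaves room for scatter, lags and steps. Thus a healthy plateau cannot vouch for Km. Neither can synthetic standards, which do not reproduce B.

Now dilute a real reaction by a factor d, calibrating at matching C99 because it competes for antibody. Then d × M(d) = P + d × B(d). Without bridging, this is constant within replicate error. Drift shows that the reading is not proportional to product.

Averaging cannot remove B, so prevent it. The artifact grows with frozen storage, especially beyond a week, although the evidence is qualitative and aggregation is inferred. Repeat the titration with C99 used immediately after purification, confirm constant d × M(d) at low substrate, and only then fit v = Vmax[S]/(Km + [S]) for an apparent Km.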